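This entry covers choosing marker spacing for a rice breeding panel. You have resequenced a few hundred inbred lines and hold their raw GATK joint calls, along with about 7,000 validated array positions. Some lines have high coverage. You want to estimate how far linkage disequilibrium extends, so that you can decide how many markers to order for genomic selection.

Most people first run variant quality score recalibration with every array position as training and truth, then plot the decay. This can make linkage look too short and inflate the order. Some validated markers are poorly called in any given dataset. The model learns from them, and the 99.9% tranche pushes its threshold low enough to save almost all of them. False SNPs then pass and weaken the apparent correlation between neighbors.

To fix this, select the array records from your own raw VCF. Exclude those with QD < 2, FS > 60, MQ < 40 or SOR > 3, after checking these limits against your distributions. Supply only the passing markers as training and truth, with a prior of 13, and rerun on the complete raw calls. Do not leave the original list as truth, because it would still set the threshold.

This remedy has had little testing. Before ordering, compare your curve with one from hard-filtered, fully genotyped SNPs in the high-coverage lines. If yours falls faster, try a stricter tranche.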